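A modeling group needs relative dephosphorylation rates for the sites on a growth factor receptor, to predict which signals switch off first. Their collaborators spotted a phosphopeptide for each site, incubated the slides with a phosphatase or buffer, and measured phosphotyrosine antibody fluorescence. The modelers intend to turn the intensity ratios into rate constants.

Fluorescence requires phosphate that is both present and accessible. If a fraction d is removed and bound protein covers a fraction m of the remainder, then treated/buffer = (1 − d)(1 − m). Complete removal and complete covering both give zero, so this ratio cannot determine d, however often it is replicated.

Each unknown needs its own evidence. An equally concentrated inactive mutant shows loss without the enzyme's catalysis. Staining for enzyme reveals covering, and urea stripping pushes m toward zero. HPLC of soluble reactions measures product directly, so those time courses should supply the rates.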